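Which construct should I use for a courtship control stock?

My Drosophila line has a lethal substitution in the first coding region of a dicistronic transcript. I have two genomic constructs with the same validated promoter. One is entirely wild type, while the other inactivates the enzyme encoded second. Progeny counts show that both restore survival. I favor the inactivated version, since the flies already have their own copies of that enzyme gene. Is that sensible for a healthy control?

Choose the entirely wild-type construct. One substitution can lower both proteins from a shared message, and inactive enzyme cannot replace the lost activity. Flies may survive on less than normal behavior requires.

How often alleles do this is unknown, so blot the enzyme in replicate, sampling before unrescued mutants die. Divide enzyme signal by loading signal, then by the wild-type ratio. Keep both genes functional unless unrescued mutants are near 1. Confirm that your rescue restores the protein and courts like background-matched wild type, because a sluggish control conceals impairment.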